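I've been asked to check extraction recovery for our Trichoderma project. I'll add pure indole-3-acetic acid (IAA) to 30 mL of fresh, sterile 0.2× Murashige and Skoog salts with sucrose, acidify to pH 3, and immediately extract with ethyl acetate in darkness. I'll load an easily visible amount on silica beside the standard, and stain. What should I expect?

I'll be recognising a compound by its position, which fails when something else in the sample migrates equally far. In fungal cultures that matters: a known producer may make no detectable IAA in this dilute medium, even with tryptophan, yet give a spot at the same height. Those extracts need a rich-medium comparison and tests of colour, tryptophan dependence and activity.

But an impostor has to come from somewhere. Nothing has grown in my flask, and salts and sucrose won't give an indole stain. I expect one spot level with the standard, perhaps fainter through extraction losses. I'll take it as IAA, and compare it with an equivalent amount spotted directly to judge recovery roughly.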